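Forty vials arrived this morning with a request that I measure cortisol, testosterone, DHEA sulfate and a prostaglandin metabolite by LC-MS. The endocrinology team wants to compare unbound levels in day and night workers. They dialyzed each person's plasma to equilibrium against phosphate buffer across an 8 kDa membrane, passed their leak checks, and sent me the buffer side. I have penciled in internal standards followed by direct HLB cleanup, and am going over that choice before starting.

Carrier proteins hold much of plasma's steroid content and can take it into the pellet when precipitated. That is why I use proteinase K before precipitation when measuring totals in whole plasma. My vials come from the buffer side of an intact dialysis membrane, though, so the carriers stayed behind and digestion would release nothing. The penciled plan stands. I'll add the standards, apply the dialysates to conditioned HLB, rinse with water and 5% acetonitrile, elute in acetonitrile, and quantify against calibrators made in dialysis buffer.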